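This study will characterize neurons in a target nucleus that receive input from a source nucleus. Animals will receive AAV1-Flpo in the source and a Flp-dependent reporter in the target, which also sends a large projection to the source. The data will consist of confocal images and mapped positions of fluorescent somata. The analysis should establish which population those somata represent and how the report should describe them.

A quick reading would assign the cells to whichever projection is heavier, potentially overstating retrograde labeling greatly. Despite massive striatal input to the rat external globus pallidus, pallidal AAV1-Flpo at 7 × 10^12 vg/mL seems to activate a Flp-dependent striatal reporter mainly in postsynaptic neurons. Laboratories' findings differ, so the analyst must establish direction for this pathway.

1. Map source terminals with an anterograde label, and map returning neurons with FluoroGold injected at the same site in comparison animals.
2. Choose two target compartments on which these maps disagree. If none exist, report the comparison as uninformative.
3. Confirm that a constitutive reporter with the same capsid labels both.
4. Count somata in adjacent, equal areas within the reporter's spread. For each animal, calculate the proportion in the terminal-rich compartment, called V for virus and T for tracer.
5. Interpret V near T as suggesting retrograde transport, and a strong shift toward the terminal map as supporting transsynaptic spread.
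6. Report (1 − V)/(1 − T) as an approximate contamination ceiling, assuming equal reporter efficiency and tracer-like retrograde sampling.

Recipients will remain "putative" without optogenetic confirmation.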